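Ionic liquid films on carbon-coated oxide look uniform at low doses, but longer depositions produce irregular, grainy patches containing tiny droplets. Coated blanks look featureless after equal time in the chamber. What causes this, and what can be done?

The likeliest explanation is that the liquid is displacing or lifting the carbon, so the grain is exposed oxide with tiny droplets on it. Your blanks argue against chamber exposure alone, but don't show that the carbon survives wetting. Imidazolium liquids can open 20 nm of evaporated carbon on indium tin oxide by roughly 100 to 200 monolayers (70 to 160 nm), though other systems may differ.

Compare the patches with bare oxide by SEM at 20,000 to 100,000×, looking for matching grain and retracted carbon. Check an unexposed area optically or by tapping-mode AFM first, because the beam can alter these liquids. AFM steps close to the coating thickness support damage.

If so, run a dose series and measure wetting only below the onset, away from coating edges, since damaged areas no longer represent carbon. Cleaning the oxide thoroughly and adding a few nanometers of chromium or titanium underneath may help, but recheck after dosing.

The second possibility is dewetting on intact carbon. Many ionic liquids form a thin wetting layer and then collect into droplets, patchily if contamination or roughness is uneven. Low-dose films may also contain unresolved droplets. Use fresh carbon with a consistent time in air, and try a gentle argon or air plasma for 10 to 30 seconds just before loading. This usually improves wetting, but changes the surface chemistry and can etch thin carbon. A cooler substrate or faster deposition also limits migration.

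The third is that long runs warm the substrate or decompose the source liquid. Check for a darkened charge or rising pressure, and try fresh, degassed liquid at a lower source temperature, or split the dose with cooling pauses.

If still unsure, image a marked patch, rinse gently with a solvent such as acetonitrile, and image it again. Rinse a blank alongside it. Smooth, intact carbon supports dewetting, while wrinkles or holes indicate coating damage, which rinsing can worsen. Insoluble residue suggests decomposition, beam damage or displaced carbon.

Keep the samples dry and examine them promptly, since absorbed water can rearrange the film. If the patches persist on intact carbon, stay below the dose where they begin or switch to a surface your liquid wets better.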